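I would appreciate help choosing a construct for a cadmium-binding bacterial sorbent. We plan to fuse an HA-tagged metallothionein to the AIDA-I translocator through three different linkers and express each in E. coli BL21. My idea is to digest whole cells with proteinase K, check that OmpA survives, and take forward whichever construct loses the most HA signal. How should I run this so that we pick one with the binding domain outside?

Add a soluble periplasmic marker for every construct, because raw HA loss can mislead you. In E. coli MC1061 with nanobody-autotransporter fusions, OmpA can look almost untouched while nearly half of periplasmic SurA is digested. A fusion can lose that much without staining on the surface. The size of this background is not established for BL21 or your cargo, so use the following as your starting protocol and measure it there.

1. Induce the three cultures, wash the cells gently, and adjust them to the same density.
2. Split each suspension in two. Give one half 100 µg/ml proteinase K and the other buffer, and hold both at 37 °C for 30 minutes.
3. Stop both with PMSF before lysis, and load equal cell equivalents.
4. Blot HA, OmpA and SurA from those same samples, keeping signals in the linear range. Confirm that the protease digests SurA in a lysate.
5. Calculate each protein's fractional loss as 1 − (digested ÷ mock), and repeat with independent cultures to see the scatter.
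6. Compare each fusion with the SurA from its own culture. This comparison matters most. Near-complete fusion loss supports display even if half of SurA goes, whereas loss that merely matches SurA does not. Don't borrow a background figure from another construct, since it need not be the same.
7. Stain unpermeabilized cells with anti-HA, including an empty-vector control.
8. If SurA drops substantially, digest uninduced cells in parallel before attributing that to your fusion. Less inducer or a milder digest is worth trying first, though neither is sure to help.

A construct that tracks SurA and fails to stain should be listed as unproven, since its tag might be masked. Take forward a linker whose fusion loss clearly exceeds its own SurA loss and whose cells stain on the surface.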